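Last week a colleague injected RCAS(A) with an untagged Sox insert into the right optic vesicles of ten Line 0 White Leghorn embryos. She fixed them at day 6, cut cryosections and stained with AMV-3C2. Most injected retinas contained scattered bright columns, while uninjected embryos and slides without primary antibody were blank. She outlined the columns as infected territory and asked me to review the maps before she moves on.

Her maps can stand. The question to ask of any AMV-3C2 map is whether the embryo could have made the antigen, Gag p19, by itself. Most chickens, including certified specific pathogen free stock, carry endogenous subgroup E proviruses, and some of these produce Gag in patches that resemble infected clones. In such flocks, expression differs between embryos, so blank controls settle little. Infection then has to be mapped with an antiserum or in situ probe specific to the vector's envelope subgroup.

These embryos, however, are Line 0, one of the rare lines bred to lack those loci. The source of the misleading staining is absent, which makes Gag a suitable marker of her vector. Her blank slides deal with the ordinary concerns about antibody background, and an envelope stain would add nothing she needs.

She should score the p19-positive columns as infected, continue with the same protocol, and name the line in her methods. As with any infection marker, she should confirm Sox expression separately before attributing a phenotype to the insert.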